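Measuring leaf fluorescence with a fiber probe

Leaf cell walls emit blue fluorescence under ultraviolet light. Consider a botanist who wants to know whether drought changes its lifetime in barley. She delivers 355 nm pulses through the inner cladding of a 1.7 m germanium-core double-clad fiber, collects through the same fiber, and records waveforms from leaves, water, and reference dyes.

Her fiber also emits blue light, so no filter can isolate the leaf. However, cladding illumination makes the fiber fluoresce chiefly near its entrance. This light returns immediately, while the leaf's signal is delayed by a round trip of about 10 ns per meter. She should therefore see two pulses roughly 17 ns apart. Averaging arrival times over both would underestimate the lifetime by about 1.7 ns if the first held a tenth of the light.

The remedy is a time gate. She identifies the pulse missing from the water blank and keeps everything from the preceding valley through five to seven lifetimes. After baseline subtraction, this signal I(t) gives τ = ΣtI(t)/ΣI(t) − t₀. Here t₀ is a reference dye's gated centroid minus its known lifetime, measured in the same channel.

Because the technique rests on limited evidence, she confirms a flat gated blank, an unsaturated detector, independence from leaf distance, and a correct value for another dye. A lingering first pulse calls for more fiber or blank subtraction. Fluorescent material at the tip escapes the gate altogether.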